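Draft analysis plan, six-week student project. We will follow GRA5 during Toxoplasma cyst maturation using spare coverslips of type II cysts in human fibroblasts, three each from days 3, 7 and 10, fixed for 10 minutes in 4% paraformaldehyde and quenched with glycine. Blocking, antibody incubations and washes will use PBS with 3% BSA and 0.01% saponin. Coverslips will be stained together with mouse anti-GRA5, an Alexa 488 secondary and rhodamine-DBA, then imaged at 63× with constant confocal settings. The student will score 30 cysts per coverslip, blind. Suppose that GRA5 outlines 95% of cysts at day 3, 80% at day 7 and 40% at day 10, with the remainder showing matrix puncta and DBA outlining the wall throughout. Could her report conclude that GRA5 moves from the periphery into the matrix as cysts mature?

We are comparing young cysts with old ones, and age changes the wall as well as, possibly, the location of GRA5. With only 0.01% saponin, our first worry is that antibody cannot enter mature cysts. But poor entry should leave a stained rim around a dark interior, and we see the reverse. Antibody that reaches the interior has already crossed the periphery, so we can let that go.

If age can change what the detergent lets in, can it also change what the detergent takes out? Saponin acts on membranes, GRA5 sits in one, and we keep them together throughout staining after only a short fixation. The intact day 3 outlines show that young cysts tolerate this, but tell us nothing about day 10. DBA marks a wall sugar and could remain after the protein had gone. Blind scoring and constant settings would faithfully record such a loss.

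Logic takes us only as far as that gap in the controls. The rest comes from limited experimental evidence, in which prolonged saponin does strip the GRA5 outline from older cysts, whereas brief exposure leaves it in place. Our expected decline is therefore just what an artefact would produce, and the interior puncta need not be protein that travelled there in life.

We should not let her report movement. At each age, we should stain a matched coverslip after one 10-minute exposure to 0.01% saponin, leaving detergent out of every later buffer, and compare rim frequencies with the original protocol. Day 3 cysts will need locating by transmitted light, since that pulse gives poor DBA access. A mature rim preserved by the pulse would point to extraction.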